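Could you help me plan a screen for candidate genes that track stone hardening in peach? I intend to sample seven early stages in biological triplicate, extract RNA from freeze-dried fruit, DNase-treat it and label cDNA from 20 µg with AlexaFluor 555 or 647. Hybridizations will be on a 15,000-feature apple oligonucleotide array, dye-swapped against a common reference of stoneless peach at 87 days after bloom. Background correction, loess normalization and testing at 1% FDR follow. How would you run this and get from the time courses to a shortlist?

Each spot reports how much labelled peach cDNA binds an apple oligonucleotide, so sequence match matters as well as abundance. Mismatches will silence some probes and blur paralogues, but both fruits are Rosaceae, and a probe's mismatch is essentially constant across stages. This should cost coverage without inventing time courses.

Whole fruit also contains flesh, skin and seed, whose development could mimic hardening. Even without a stone programme, many genes would change with age and differ from the 87-day reference. However, that reference cancels in comparisons between stages, and general growth is unlikely to produce a coordinated lignin-pathway pulse just as the stone stiffens. Endocarp is a substantial part of young fruit, so dilution should not hide a strong induction.

The screen is therefore suitable as planned. Stages should bracket hardening, scored by phloroglucinol staining and cutting resistance. RNA integrity should be checked after drying, and one reference pool used throughout. After background correction with an offset, loess normalization and averaging of dye swaps within biological samples, stage effects can be tested at 1% FDR. Probes should be retained if the fruit channel is above background at any stage, since stone genes may be nearly absent from the reference. Significant profiles can then be clustered and ranked by a rise just before or during staining, with PAL, 4CL, CCoAOMT, CAD and laccases as landmarks. Mapping probes to peach genes and testing the best twenty or so by qPCR in dissected endocarp and flesh gives the shortlist.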